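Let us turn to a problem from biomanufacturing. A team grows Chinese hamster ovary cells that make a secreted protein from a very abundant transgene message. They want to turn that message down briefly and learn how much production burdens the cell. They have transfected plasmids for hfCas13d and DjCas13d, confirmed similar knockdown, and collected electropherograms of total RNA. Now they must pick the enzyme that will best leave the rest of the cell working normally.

Most of you would look beneath the 28S peak and reject whichever enzyme made fragments. That can eliminate the better enzyme. CasRx and its descendants, including hfCas13d, may simply have a taste for ribosomal RNA. DjCas13d can leave a beautiful trace while hundreds of genes shift. So the trace does not even get a veto. Nor will an integrity number help, or watching the Cas13 protein disappear, because neither reliably follows the damage.

What you need is a messenger RNA that no guide targets and that you can easily watch. Build both enzymes into the same backbone with mCherry, either behind a 2A peptide or in its own cassette. Aim at your most abundant target, here the transgene. Use the same spacer for both, attached to the direct repeat that belongs to each ortholog. Transfect three or four replicates with that guide, and as many with a non-targeting guide.

Two days later, measure knockdown and photograph every well at the same exposure. Subtract the background. Now, separately for each enzyme, divide the red signal with the targeting guide by the red signal with the control guide. We call this retention. A value of one means that the bystander was spared, and one half means that half its signal was lost. Given comparable knockdown, you want the value nearest one. The enzyme-by-guide interaction in a two-way ANOVA tells you whether the gap exceeds the noise.

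Could the loser merely be more highly expressed? Blot a shared tag in the non-targeting wells. If there is less of the loser, that excuse fails. Otherwise, replace some of its plasmid with filler DNA and try again.

Expect hfCas13d to be cleaner, though not harmless. The evidence is narrow, however, and does not establish this for hamster cells, weak targets or viral delivery. For a tie or an important decision, sequence triplicates against each enzyme's own control, counting genes that move at least 1.4-fold either way at adjusted p below 0.1.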